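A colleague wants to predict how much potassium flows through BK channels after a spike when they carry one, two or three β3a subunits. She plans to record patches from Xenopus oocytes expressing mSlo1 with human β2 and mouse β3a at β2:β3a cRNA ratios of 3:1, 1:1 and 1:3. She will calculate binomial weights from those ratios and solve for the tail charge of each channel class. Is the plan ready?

The weights need changing first, because every charge estimate depends on them. In oocytes, a unit of human β2 cRNA counts for about six of mouse β3a. Her 1:3 mix would give roughly one-third β3a where she assumes three-quarters, so she would attribute small tails to β3a-rich channels that are scarcely present.

She should replace the series with 1:4, 1:8, 1:12 and 1:24, made from one set of stocks for one oocyte batch, with equal weights of β2 and α. This brings out the slow tails, but the injected proportions still misstate composition. The β2 fraction to use is p = sQ2/(sQ2 + Q3), with Q2 and Q3 the β2 and β3a doses and s the advantage of β2.

To obtain s, she should follow the loss of inactivation under trypsin in inside-out patches, fixing digestion time constants from each β subunit alone. Each candidate assembly model gets one s, fitted across the whole series. She should then calculate tail charges using the class weights from the better-fitting model.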